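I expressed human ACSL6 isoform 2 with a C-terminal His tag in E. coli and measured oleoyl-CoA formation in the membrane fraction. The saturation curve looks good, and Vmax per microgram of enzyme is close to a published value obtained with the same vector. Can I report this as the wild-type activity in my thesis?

Not yet. C-terminal tagging can cut ACSL6 activity to roughly a tenth of the N-terminally tagged level while preserving convincing curves. The published construct may share that handicap.

Move the tag to the N-terminus of the full-length protein and stop translation at the native end. Express the old, new and untagged versions separately, subtract empty-vector rates, and divide by enzyme amounts measured with one ACSL6 antibody. Labs report mixed outcomes, and your tag may behave differently, so this check matters. Wherever the versions disagree, call only the untagged result wild-type.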